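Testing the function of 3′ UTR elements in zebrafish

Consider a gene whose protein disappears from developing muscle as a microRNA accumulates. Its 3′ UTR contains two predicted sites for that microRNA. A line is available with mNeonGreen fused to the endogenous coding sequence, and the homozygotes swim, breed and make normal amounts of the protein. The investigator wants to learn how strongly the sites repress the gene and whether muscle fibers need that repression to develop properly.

Make the same deletions in tagged and untagged fish, measuring expression in the former and judging muscle development in the latter. Editing the fluorescent line alone risks a false negative. Neither health nor protein abundance proves full activity, and a slightly weakened fusion can accumulate without reaching the activity that causes defects.

1. Inject each background separately, because breeding cannot practically separate a tag from a neighboring edit. Keep both parental lines as controls.

2. Remove the sites precisely, singly and together, to allow for redundancy. Deleting the whole UTR may also remove elements that support expression.

3. Image tagged fish at matched stages in the same cell type. Calculate fold derepression as (mutant fluorescence − background) / (tagged parent fluorescence − background). Confirm by RT-qPCR that the edit changes mRNA similarly in both backgrounds.

4. Pilot several temperatures that the embryos tolerate, then fix the conditions and score all lines on a graded scale. Draw conclusions from the untagged fish. Similar derepression with milder defects in tagged fish points to interference.

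5. Test the fusion's activity by measuring a direct target of the protein in both parents.

6. Before declaring a site dispensable, remove a parallel repressor, if one is known, and compare the combination with the repressor mutant alone. If the combination is lethal, maintain it with a rescuing transgene and score offspring that lack the transgene.

Do not validate the tag with a severe genotype alone, since a large excess can push even a weakened protein past the threshold. The evidence for masking comes from one worm protein with one tag, so its frequency in fish is unknown, as is the benefit of shrinking or moving the tag. Check your own line with a moderate allele. If that allele behaves alike in both backgrounds, the tagged fish can serve for phenotyping too.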